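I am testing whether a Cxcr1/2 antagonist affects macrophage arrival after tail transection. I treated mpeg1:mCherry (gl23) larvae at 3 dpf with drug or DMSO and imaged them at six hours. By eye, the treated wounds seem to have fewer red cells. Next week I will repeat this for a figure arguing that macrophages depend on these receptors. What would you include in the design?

Include mpx:GFP (i114), because your missing cells may be neutrophils. Some neutrophils are red in gl23, and Cxcr1/2 inhibition keeps them from the wound. The red total can therefore fall while macrophages arrive normally.

1. Breed larvae with both reporters, keeping single-color siblings for threshold and bleed-through controls.
2. Image the full tail depth in both channels, over the same wound region in every fish.
3. Inspect single slices and separate touching cells. Call a cell a neutrophil if it is green alone or uniformly green and red.
4. Call the remaining red cells macrophages, including those holding green debris.
5. Compare macrophages per larva between treatments, and give each group's double-positive share of all labeled cells.

In controls, anticipate a share near 14%, whereas the color-swapped reporters would give nearer 2%. Those values come from one laboratory, so measure yours. If only the neutrophil classes decline, your claim is unsupported. If red-only cells decline too, confirm the effect with a csf1r reporter, leaving out its labeled pigment cells.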